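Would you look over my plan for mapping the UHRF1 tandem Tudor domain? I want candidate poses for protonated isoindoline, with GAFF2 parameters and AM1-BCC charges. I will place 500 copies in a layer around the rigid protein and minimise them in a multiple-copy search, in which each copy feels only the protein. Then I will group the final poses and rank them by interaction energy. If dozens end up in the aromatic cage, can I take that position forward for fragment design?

Yes, provided that it scores well and its contacts make chemical sense. The deciding detail is that each copy feels only the protein.

A layer of this probe does cause trouble in cosolvent molecular dynamics, where the copies interact. At about 1 M in GAFF2/TIP3P it fails to mix evenly, probably because the rings stack. There you would check mixing from a dispersed start and try a repulsive ring-centre dummy if clusters persisted.

Your calculation amounts to 500 independent minimisations. The copies cannot stack or hold one another in place through any other contact, and your ranking assumes no bulk concentration. Dozens arriving in the cage simply means that many starting positions lead there. A mixing test would tell you nothing about this search, and repulsion between copies would interfere with it.

Spread the starting positions and orientations over the surface, minimise with the unmodified parameters, and merge duplicate poses by RMSD. Rank the distinct minima by energy, inspect their contacts, and take the best cage poses into fragment design.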